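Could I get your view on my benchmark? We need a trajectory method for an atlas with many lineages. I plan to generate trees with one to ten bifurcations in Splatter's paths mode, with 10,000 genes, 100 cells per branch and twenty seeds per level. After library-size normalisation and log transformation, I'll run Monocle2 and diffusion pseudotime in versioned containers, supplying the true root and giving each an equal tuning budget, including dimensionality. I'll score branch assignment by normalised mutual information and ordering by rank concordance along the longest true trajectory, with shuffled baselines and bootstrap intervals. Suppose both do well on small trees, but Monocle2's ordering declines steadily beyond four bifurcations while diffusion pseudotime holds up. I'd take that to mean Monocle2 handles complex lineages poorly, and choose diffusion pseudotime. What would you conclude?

Several easy explanations for the gap are already addressed. Both methods receive the true root, so reversed ordering is unlikely. Equal tuning that includes dimensionality reduces the risk that Monocle2 fails merely because a large tree is squeezed into two dimensions. Cell numbers rise with branching, but density per branch stays constant, and a large atlas would impose a similar burden.

A less visible risk lies in the simulated truth. Splatter builds paths by interpolating between randomly generated expression profiles, and declaring a tree does not guarantee that the cells trace it in expression space. Depending on how changes accumulate along successive paths and how they compare with noise, distant segments may lie close together or neighbouring branches may be barely separable. Larger trees offer more opportunities for such shortcuts. A method that fits an explicit tree could then join the wrong segments and suffer large ordering errors, while diffusion distances degrade more gently. Shuffled baselines and bootstrap intervals would look fine, because both take the simulator's labels as correct. Good performance by diffusion pseudotime shows that some ordering signal survives, but does not establish that the branching structure does.

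The score behind the proposed choice also matters. Ordering along the longest trajectory tests a single route from root to tip. Diffusion pseudotime can rank those cells well simply by their distance from the root, even while merging most side branches. An atlas with many lineages depends on separating those branches, and the supposed result says nothing about that.

I would conclude only that Monocle2 orders the longest path less well in these simulations, and I am fairly confident that choosing on this basis risks a mistake. Two precautions should come first. Check at each complexity level that distances and nearest neighbours in the simulated expression data follow the intended tree, regenerating the data if they do not. Then choose diffusion pseudotime only if its planned branch assignment scores also hold up on the large trees.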